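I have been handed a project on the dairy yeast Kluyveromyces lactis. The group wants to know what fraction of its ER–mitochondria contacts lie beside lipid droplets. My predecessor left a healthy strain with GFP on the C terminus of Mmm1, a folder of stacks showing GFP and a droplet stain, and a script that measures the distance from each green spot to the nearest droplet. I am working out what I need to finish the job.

Mmm1 is held in the ER membrane, so a cluster of it does not guarantee a mitochondrion nearby. In Saccharomyces cerevisiae, something like a quarter of cells with a C-terminal fusion have clusters with no adjacent mitochondrion and no detectable ERMES partners. That evidence is limited to one strain background, so I will have to find out whether K. lactis behaves similarly.

If I simply run the script, a lone Mmm1 cluster beside a droplet becomes a three-organelle junction. My strain's good health would give me no warning, and neither would a sensible average. The old stacks can only tell me about Mmm1 foci.

I will tag Mdm12 at its native C terminus, add a matrix marker and choose a droplet stain that is spectrally separate from both. Then I will image entire cells at 0.2–0.3 µm intervals and give the script only spots that touch mitochondria within a slice.

I will also put the matrix marker into the inherited strain and record what share of spots fail that test, and in what share of cells. Even for accepted spots, I can claim proximity but not lipid transfer.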